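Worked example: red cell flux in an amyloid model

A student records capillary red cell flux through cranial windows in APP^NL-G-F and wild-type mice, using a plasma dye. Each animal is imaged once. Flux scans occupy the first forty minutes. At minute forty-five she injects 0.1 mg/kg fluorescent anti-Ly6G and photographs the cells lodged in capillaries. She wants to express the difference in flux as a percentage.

Flux values reflect the circulation at the moment of scanning. When anti-Ly6G is already present, even a labelling dose can raise flow selectively in amyloid mice, probably by loosening neutrophils, and so hide part of their deficit. Reports are mixed, so anyone labelling first should check with readings before and after injection.

Here, scanning ended before the antibody went in, and no correction is needed. Average flux within each mouse, then within each genotype. Report 100 × (1 − model mean/control mean), with a confidence interval that treats mice as the replicates.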